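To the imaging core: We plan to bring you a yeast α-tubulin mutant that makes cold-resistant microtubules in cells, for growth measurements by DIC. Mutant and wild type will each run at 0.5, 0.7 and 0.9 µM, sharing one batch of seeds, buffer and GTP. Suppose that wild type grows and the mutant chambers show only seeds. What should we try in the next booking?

Bad seeds or spent GTP would be the usual suspects, but growth in the wild-type chambers would clear both. Notice instead that you would have searched only where the reference protein works. Seeded assembly can fail from excess as well as shortage, because subunits that join readily may polymerize or clump in solution. Cold resistance suggests that your mutant leans that way. Loading more could then waste the booking and get an active protein written off as dead.

Go downward first, since such a mutant may grow measurably only below the wild-type range. Bring enough for a pure series from 0.9 to about 0.1 µM. If growth appears only where wild type has none, we'll take rates at several concentrations and compare the slopes of rate against concentration. Bare seeds won't reveal their cause, so consider also pelleting a warmed reaction to look for polymer or aggregates.

Our reserve option, less well established, is a 1:1 blend with wild type, compared with pure wild type at your three original totals. Bring extra wild type for a 0.45 µM chamber. No growth there, with growth in the blends, would show that the mutant participates.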